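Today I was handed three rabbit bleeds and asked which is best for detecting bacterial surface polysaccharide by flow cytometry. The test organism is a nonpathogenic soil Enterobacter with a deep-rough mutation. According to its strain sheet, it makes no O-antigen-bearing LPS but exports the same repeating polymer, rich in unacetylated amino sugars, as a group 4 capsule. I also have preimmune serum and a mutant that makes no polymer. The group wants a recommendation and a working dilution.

I can only compare sera if the antigen stays on the cells. Nothing ties this capsule to LPS, and washing live bacteria could strip a different amount from every tube. A good bleed might then look useless.

My instinct is to keep aldehydes away from an amino-bearing antigen. However, polyclonal binding can survive dilute formalin, and those amino groups probably let it link the chains to each other and to surface proteins. That has to happen first, since fixing after staining cannot recover lost material.

1. I will dilute overnight cultures to OD600 0.05 and grow them to 0.5, checking what cell count that gives for this organism.
2. I will spin once, gently, with no preliminary wash.
3. I will resuspend at 2 × 10^7 cells/mL in 0.5% formalin in PBS, about 0.2% formaldehyde, and rock overnight at room temperature. Tris, glycine and BSA stay out because they consume fixative.
4. After washing, I will apply each bleed at dilutions from 1:500 to 1:10,000 for an hour at 4°C.
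5. I will wash with PBS containing 1% BSA and give the fluorescent secondary an hour on ice.
6. I will wash, post-fix for 20 minutes on ice in 4% formalin in PBS, and run the tubes.
7. I will subtract the secondary-only mean from each stained mean, then choose the bleed and dilution that best separate producer from mutant.

The benefit is known for just one polymer, and the mechanism is inferred. Before ranking anything, I should divide several independent cultures into live and fixed portions, with mutant and preimmune controls for both. I am looking for brighter, more consistent specific staining with negative controls. If fixed cells are dimmer, I will cut the fixation time in case I am damaging epitopes. A dot blot of the washes would help me see whether polymer is being shed.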